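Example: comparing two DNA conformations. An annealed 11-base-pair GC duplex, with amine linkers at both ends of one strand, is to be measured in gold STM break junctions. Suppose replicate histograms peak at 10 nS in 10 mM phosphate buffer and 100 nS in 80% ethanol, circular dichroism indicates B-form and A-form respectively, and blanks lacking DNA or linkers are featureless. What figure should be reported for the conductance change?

The featureless blanks indicate that the peaks come from DNA bound through its linkers, and circular dichroism identifies the form present in each solvent. The peaks correspond to resistances of 100 MΩ in buffer and 10 MΩ in ethanol.

Could the amine-gold contacts be responsible for that difference? Short diamines with two such contacts have total resistances of roughly a few to ten megohms, so the contacts themselves cannot plausibly supply the 90 MΩ that disappears. Contact coupling does scale the overall conductance, but the same linkers are used in both measurements, so that factor largely cancels in the ratio. Solvent can shift amine-gold conductance, but typically by roughly twofold or less, well short of tenfold. Protonation of the amines in buffer mainly changes how often a junction forms, since it is the neutral amine that binds.

The ratio is therefore 100 nS divided by 10 nS. Report an approximately tenfold increase in conductance, from 10 nS for the B-form in phosphate buffer to 100 nS for the A-form in 80% ethanol.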